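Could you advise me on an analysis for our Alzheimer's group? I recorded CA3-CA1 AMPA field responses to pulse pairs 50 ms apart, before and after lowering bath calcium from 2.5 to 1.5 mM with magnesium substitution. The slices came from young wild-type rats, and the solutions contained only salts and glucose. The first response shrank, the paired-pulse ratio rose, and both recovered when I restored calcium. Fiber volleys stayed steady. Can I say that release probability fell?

The paired-pulse ratio normally moves opposite to release probability, provided that the receptors' contribution stays comparable between conditions. That assumption becomes doubtful under amyloid β, where resting AMPA receptor desensitization might conceal increased release, and an unchanged ratio calls for vesicle imaging. The proposal is unreplicated, and findings on desensitization vary among labs, so anyone using amyloid should check it locally.

Your slices are wild-type and saw only salts and glucose. With no added or overproduced amyloid, you can use the standard analysis.

1. Choose stable windows before, during and after low calcium, and confirm that population spikes do not contaminate the slopes.
2. In each window, divide the mean second slope by the mean first slope.
3. Compare conditions within slices, accounting for slices that came from the same rat.
4. Show the first response, fiber volley and recovery alongside the ratio.

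A smaller first response with a higher ratio is just what reduced calcium entry should produce. Steady volleys argue against lost axon recruitment, and recovery argues against rundown. Report that your recordings support reduced release probability.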